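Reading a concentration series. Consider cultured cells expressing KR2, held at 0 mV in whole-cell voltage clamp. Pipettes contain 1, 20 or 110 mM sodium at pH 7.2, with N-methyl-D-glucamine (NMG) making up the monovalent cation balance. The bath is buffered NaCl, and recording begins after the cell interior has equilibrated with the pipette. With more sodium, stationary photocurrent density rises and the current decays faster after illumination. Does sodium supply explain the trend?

Interpretation depends on what takes sodium's place. When the substitute is potassium at around 100 mM, KR2 has a second, weak substrate. Assigning all the remaining activity to sodium or protons then overstates their roles, and one needs a potassium-free solution with the same residual sodium.

Here the substitute is NMG, which is not transported, and equilibration has washed out the cell's own potassium. The measurement is also electrical, so it does not depend on how visible the O intermediate is. The ordinary reading is correct: sodium supply explains the trend.

Proceed by plotting stationary current density against pipette sodium. Fit each light-off decay with two exponentials and calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂), where each A is the amplitude belonging to that time constant. Plot τ against the same concentrations. Below saturation, an outward pump waits less time for substrate when more is available inside, so current rises as τ falls.

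Reports on KR2's ion preferences are not uniform. Check that both trends repeat across your own cells before quoting a concentration dependence.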